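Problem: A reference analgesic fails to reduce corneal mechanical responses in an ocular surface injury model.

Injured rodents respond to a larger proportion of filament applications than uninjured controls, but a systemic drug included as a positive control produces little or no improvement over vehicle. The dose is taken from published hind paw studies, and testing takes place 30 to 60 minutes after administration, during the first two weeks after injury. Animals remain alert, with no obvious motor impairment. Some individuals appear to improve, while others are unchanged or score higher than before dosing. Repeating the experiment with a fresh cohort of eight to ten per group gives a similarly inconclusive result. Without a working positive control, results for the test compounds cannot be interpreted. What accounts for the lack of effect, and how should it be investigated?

Most likely, the assay measures a protective blink reflex that resists doses effective in the paw. The individual improvements may simply be retest noise.

- The stimulus may be saturating. If injured animals respond above about 80%, use a filament giving 20 to 40% in controls.
- The drug or dose may be unsuitable. NSAIDs suit early inflammation, while gabapentin suits neuropathic pain and often peaks at one to two hours. Try three doses with a time course.
- Healing may obscure the effect. Fix the testing day, take two baselines and score blind.

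First, compare topical proparacaine with saline five minutes after instillation. Persistent blinking suggests lash contact or visual cues. If blinking disappears, try subcutaneous morphine at around 3 mg/kg, checking for sedation. Should that fail, switch to hypertonic saline wiping or spontaneous eye closure.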